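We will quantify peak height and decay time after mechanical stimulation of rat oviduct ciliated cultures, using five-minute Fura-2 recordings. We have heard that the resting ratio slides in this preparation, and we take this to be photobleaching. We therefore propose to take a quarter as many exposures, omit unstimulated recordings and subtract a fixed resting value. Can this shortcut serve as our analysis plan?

Each ratio divides one fluorescence signal by another, both containing background, and it drifts when they decline at different rates. Unequal bleaching is one possible cause, but unequal background shares or changing resting calcium could also be responsible. Fewer exposures may therefore leave the drift intact, biasing peak and decay, so we will retain unstimulated recordings.

1. We will image a resting field for five minutes and plot both channels and their ratio, with and without background subtraction. If drift is negligible after subtraction, a fixed baseline will suffice.
2. Otherwise, we will repeat with far fewer exposures over five minutes. Reduced drift would point to bleaching or light damage, and unchanged drift to leakage, redistribution or real calcium change.
3. For remaining drift, we will first try fitting D(t) = a·exp(−bt) to at least 10 seconds of pre-stimulus whole-field ratio and calculating R(t)·D(0)/D(t). We will check that nonresponders stay flat and vary b within its uncertainty.

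We will use that correction only if the same window predicts the remainder of the unstimulated recording.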